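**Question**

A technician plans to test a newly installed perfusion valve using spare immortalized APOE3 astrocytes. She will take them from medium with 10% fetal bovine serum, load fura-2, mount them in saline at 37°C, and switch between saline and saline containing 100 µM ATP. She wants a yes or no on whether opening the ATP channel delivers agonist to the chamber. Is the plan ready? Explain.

**Model answer**

The cells change solution shortly before being measured. Such transfers can alter living material, so that the result partly describes its handling. Certain yeast mutants, for example, die in routine dilution buffer, probably from osmotic shock, which distorts survival counts.

These astrocytes will very likely be altered too. Within 2-5 minutes of serum removal, APOE3 peaks climb about 2.5-fold to match APOE4 peaks. A comparison of the genotypes' peaks would therefore need 10% serum during recording.

For that effect to mislead, however, the conclusion must depend on peak height. Hers depends only on whether a response follows the switch to ATP. An enlarged response still demonstrates delivery, and ATP that never arrives evokes nothing in either bath. She should run the test in saline as planned.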